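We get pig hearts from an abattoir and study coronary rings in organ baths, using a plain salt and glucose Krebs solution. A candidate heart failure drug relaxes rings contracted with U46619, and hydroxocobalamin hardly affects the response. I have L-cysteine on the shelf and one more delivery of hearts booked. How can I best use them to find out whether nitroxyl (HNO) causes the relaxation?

Change your buffer first, so that it contains about 26 µM EDTA all day. In healthy rat mesenteric arteries without a chelator, even 3 mM cysteine given minutes ahead can fail to block a known HNO donor, and EDTA brings the block back. Simply adding cysteine to your present Krebs could therefore produce matching curves that mean nothing. Your hydroxocobalamin result cannot tell you whether cysteine will work.

Pig coronaries may behave differently, so check with Angeli's salt. Divide each heart's rings four ways, testing the drug and Angeli's salt alone or five minutes after 3 mM cysteine. Give every experimental group this control, since it can pass in diseased vessels while failing in healthy ones.

Subtract the cysteine pEC50 from the control value, and raise ten to that difference for the fold shift. Put confidence intervals on the pEC50 and maximum changes, counting a fall in either as inhibition.

Blocking both agents favors HNO, though it falls short of proof. Blocking only Angeli's salt argues against extracellular HNO. If neither is blocked, the test has not worked.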